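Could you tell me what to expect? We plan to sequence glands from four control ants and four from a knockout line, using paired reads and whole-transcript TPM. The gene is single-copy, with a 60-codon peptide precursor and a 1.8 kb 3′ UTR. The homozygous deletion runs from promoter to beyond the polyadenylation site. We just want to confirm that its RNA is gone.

Expect essentially zero in the knockouts. Your readout does sum a small region of interest with a much larger one, and such sums mislead when the extra part contributes heavily. In peptide genes, plentiful 3′ UTR reads can give a high ranking to something barely produced, which is why abundance rankings should use coding coverage.

That could well be happening in your controls. But you are asking about presence, and the deletion removes the template for the UTR along with the coding sequence. Neither can supply reads in the knockouts. Use ordinary TPM as planned, and report whether the signal seen in controls disappears.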